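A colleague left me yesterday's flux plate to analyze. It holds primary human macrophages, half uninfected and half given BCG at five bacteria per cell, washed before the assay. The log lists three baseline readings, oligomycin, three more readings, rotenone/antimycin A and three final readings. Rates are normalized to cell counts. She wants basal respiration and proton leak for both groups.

The question is whether I can trust the final readings as background. They become suspect in heavily infected macrophages when FCCP comes before rotenone/antimycin A, because that combination can boost oxygen use enough to turn the subtracted values negative. Such a run needs separate wells spared the uncoupler. This log, however, goes straight from oligomycin to the respiratory inhibitors. No well received FCCP, so the ordinary calculation applies and I need no extra plate.

For each well, I will take the lowest rate after rotenone/antimycin A as non-mitochondrial consumption. Subtracting it from the third baseline reading gives basal respiration. Subtracting it from the lowest oligomycin reading gives proton leak.

Infection may raise the background in its own right, but using each well's own value already allows for that. I will look over the traces for failed injections as I always do, then summarize the two groups and send her the values with their spread. If basal respiration is lower with BCG, I will report it as lower on this plate.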